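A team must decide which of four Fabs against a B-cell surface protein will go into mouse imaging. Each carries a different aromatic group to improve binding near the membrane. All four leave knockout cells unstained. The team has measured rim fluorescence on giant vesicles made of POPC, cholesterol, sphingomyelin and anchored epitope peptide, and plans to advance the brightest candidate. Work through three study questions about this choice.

These cholesterol-rich vesicles lack a cell's carbohydrate coat.

**1. Why might brightness mislead?**
Aromatic conjugates can bind bare lipid despite sparing knockout cells. Cholesterol encourages this, so the stickiest candidate could win.

**2. What should precede ranking?**
Titrate 0–5 mol% DSPE-PEG2000 into peptide-free vesicles as a substitute coat. Keep the lowest level, often about 3%, that brings the stickiest conjugate to unmodified Fab background.

**3. Which candidates qualify?**
Those binding coated vesicles only when intact epitope is present qualify. Evidence for this approach is narrow, so confirm the ranking on cells.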